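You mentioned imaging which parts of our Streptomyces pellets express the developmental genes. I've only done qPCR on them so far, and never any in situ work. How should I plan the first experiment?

I'd use HCR RNA-FISH on cryosections. HCR amplifies weak mRNA signals, and sectioning gives the core and rim equal access to probes.

Start with one developmental gene that is strongly expressed in your qPCR, sampling at its peak and at a low time point. Order about 20 probe pairs if the transcript allows, plus hrdB and 16S sets on different amplifiers, with matching hairpins and buffers. Have the supplier screen against your genome, given its high GC content, and put your gene in far-red, where autofluorescence is usually lower.

These are reasonable starting conditions:

- Fix pellets immediately in 4% formaldehyde in PBS for 2 to 4 hours at 4°C, saving some unfixed culture for qPCR.
- Sink them in RNase-free 30% sucrose, freeze in OCT and cut 10 µm sections onto adhesive slides.
- Treat with 70% ethanol for an hour, then compare 1 mg/mL lysozyme for 10, 20 and 40 minutes at 37°C. This step usually needs the most tuning.
- Hybridise overnight at 37°C, wash, and amplify overnight at room temperature, using the supplier's concentrations.
- Counterstain with DAPI and image by confocal with identical settings across samples.

Include an unstained section for autofluorescence, a hairpin-only control and ideally a deletion mutant. Prodiginines fluoresce strongly in the red, so check unstained pellets before choosing dyes.

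Use the first run to find the mildest digestion that gives clear hrdB signal with intact hyphae. Then measure signal against distance from the edge in about ten pellets from each of three cultures. Use central sections, since a glancing cut shows only rim. Pellet cores often die, so a dark centre suggests your gene is off only if hrdB and 16S remain detectable there.

If your strain is easy to engineer, a fluorescent promoter fusion is better for live imaging, though low oxygen can dim the core. For many genes at coarse resolution, laser microdissection of rim and core lets you use your existing qPCR assays.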